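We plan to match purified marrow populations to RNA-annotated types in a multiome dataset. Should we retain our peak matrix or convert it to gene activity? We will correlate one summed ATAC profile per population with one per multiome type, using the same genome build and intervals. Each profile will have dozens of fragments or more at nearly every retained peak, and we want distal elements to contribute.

Matching on many narrow features can go badly when most are missed in each sample, since chance then shapes the apparent similarities. That is probably why gene activity can outperform peaks when labels cross a multiome bridge to individual cells: aggregation fills in a nearly empty matrix.

This benefit depends on there being gaps to fill. Your units are whole populations, with substantial counts at almost every peak, so summing cells has already dealt with sparsity. Converting to genes would also discard the distal information that you want. Retain the peaks, normalize for library size, and correlate the profiles as planned.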